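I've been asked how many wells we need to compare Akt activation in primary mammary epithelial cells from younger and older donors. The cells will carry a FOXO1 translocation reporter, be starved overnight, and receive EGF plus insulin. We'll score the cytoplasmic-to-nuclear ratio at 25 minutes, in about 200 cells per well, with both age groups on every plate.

Plate effects are the obvious concern, but each plate holds both groups. What bothers me more is that we'd read one enzyme through a proxy, just after waking many pathways together. If several of them move the proxy, their sum gets credited to one, and replication only makes the wrong number more precise.

In starved MCF10A cells given these factors, the reporter becomes Akt-specific only after about an hour, probably because other kinases drive some early export. I suspect the same of primary cells. Our score would then overstate Akt, and an age difference might belong to another pathway.

So the well count must wait for a six-hour pilot in both groups. I'll image unstimulated cells beside stimulated cells pretreated with vehicle, MK2206 or ipatasertib. If they behave like MCF10A, inhibited cells should rise briefly and then stay low. At each time I'll divide their median change from baseline by the vehicle change, and open the scoring window once that fraction stays near zero for both drugs. I'll pencil in each cell's median over 90-360 minutes, minus baseline, and calculate replication from how that later score varies among wells and donors.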